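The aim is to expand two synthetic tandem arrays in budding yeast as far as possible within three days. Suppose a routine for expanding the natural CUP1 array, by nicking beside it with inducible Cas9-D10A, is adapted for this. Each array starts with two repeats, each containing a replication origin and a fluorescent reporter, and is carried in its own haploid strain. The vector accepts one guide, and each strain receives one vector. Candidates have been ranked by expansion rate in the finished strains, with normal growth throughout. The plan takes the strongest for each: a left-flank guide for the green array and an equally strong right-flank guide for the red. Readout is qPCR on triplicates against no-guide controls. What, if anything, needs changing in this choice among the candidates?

Expansion should begin when a replication fork meets the nick and breaks. The broken end is resected back into the repeats, invades an earlier repeat out of register, and copies part of the array again. That makes fork direction and the nicked strand important, so a left-flank guide and a right-flank guide need not be equivalent. However, your repeats carry origins that can send forks towards either flank, and you ranked the guides in the finished strains. Any effect of side, strand or local chromatin is already included in those rates.

Could the two guides interfere? Nicks on both sides of one array might encourage its loss, and two arrays in one nucleus might recombine through shared sequence. Here each array has its own haploid strain and each strain gets one guide, so neither situation arises.

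Could a strong guide stop working as the array grows? Its target lies outside the repeats and should be retained through each round, while every added repeat supplies more homology and another origin. Longer arrays may also contract more often, so the rate may not stay constant for three days, but that gives no reason to expect a weaker guide to finish ahead. The more direct cost of strong nicking would be arrest or death, letting cells that escape cutting take over, and the normal growth you saw throughout argues against that.

The last step is from new repeats to qPCR signal. Recombination can release repeats as circles, and because yours contain origins, those circles could replicate. Both qPCR and fluorescence would count them, and no-guide controls would not account for circles induced by nicking. Without centromeres, they should tend to stay in mother cells and be confined to a minority of a growing culture, though their contribution to the average is unknown. This bears on how much of the final signal you can call array length, but it does not point to a better candidate on either flank.

Keep the choice as planned, with the strongest left-flank guide for green and the strongest right-flank guide for red. If your ranking did not already measure physical array length, confirm it once in the day-three samples by Southern blot or long reads spanning both flanks.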